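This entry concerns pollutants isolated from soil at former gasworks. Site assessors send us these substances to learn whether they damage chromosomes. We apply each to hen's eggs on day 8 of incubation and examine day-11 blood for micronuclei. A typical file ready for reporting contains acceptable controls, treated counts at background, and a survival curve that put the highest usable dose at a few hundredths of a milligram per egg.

1. Withhold a negative report if strong toxicity occurred below 1 mg/egg. Lethality may have kept the dose too low to reveal genotoxicity.
2. Redo range-finding with one day-9 application, exceeding ten times the previous limit where soluble. This matters most, because the benefit comes from the severalfold higher dose that may be survivable. Avoid daily dosing, which offers no established gain in detection.
3. Run both controls and at least three doses, up to the highest giving 40% viability or better. Allow up to 18 eggs at toxic doses to cover losses.
4. Bleed on day 11 and score 1,000 erythrocytes in each of six survivors per group, keeping results comparable.
5. Average √x + √(x+1) across egg counts x to stabilise variance. For validity, the solvent mean may be at most two standard deviations above its historical mean, and the positive control at most two below its own.
6. Flag means over four standard deviations above the historical solvent mean, or a significant one-sided umbrella Williams test (P < 0.05). To guard against chance, require dose-dependent or reproducible increases outside the historical range.
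7. Report both schedules and their dose limits, because experience with day 9 is still slight.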